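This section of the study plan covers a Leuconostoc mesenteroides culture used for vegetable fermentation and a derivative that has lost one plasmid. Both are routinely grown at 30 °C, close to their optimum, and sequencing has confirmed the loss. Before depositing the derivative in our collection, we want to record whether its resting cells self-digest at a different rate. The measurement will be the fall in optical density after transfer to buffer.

The natural first attempt is a run at 30 °C, with Triton X-100 added if clearing is slow. Either version could wrongly suggest that the plasmid is irrelevant. Without detergent, neither strain may lyse enough to separate, and with it, differences that depend on the membrane can disappear.

We will therefore test both 30 and 37 °C with and without 0.05% Triton, naming plain buffer at 37 °C as a main contrast in advance. Support for this choice is limited to related lactococci, so we will check that this moderate warming accelerates clearing in Leuconostoc.

Washed exponential-phase cells from at least three separate cultures of each strain will be adjusted to OD600 0.7 in 50 mM potassium phosphate (pH 7.0). Every suspension will enter all four treatments, with quarter-hourly readings and a second day's repeat. After subtracting blanks, we will express lysis as 100 × (1 − current OD/starting OD).

Treatments will be analyzed separately, with culture-to-culture scatter as the yardstick. A gap confined to plain buffer would tentatively implicate the membrane, whereas one surviving Triton would favor the wall or its hydrolases.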